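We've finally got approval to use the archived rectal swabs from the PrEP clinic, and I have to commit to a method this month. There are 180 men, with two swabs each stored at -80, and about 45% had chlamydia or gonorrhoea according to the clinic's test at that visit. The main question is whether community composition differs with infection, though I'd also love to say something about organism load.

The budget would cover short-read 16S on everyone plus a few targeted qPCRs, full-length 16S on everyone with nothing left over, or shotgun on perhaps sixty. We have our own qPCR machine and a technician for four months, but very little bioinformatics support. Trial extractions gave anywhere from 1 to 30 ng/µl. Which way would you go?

I'd choose short-read 16S on everyone plus qPCR. That keeps roughly 80 infected and 100 uninfected men, measures load, and needs little bioinformatics.

1. Extract one swab each with bead beating, reserving the second. Mix infection groups across batches, including blanks and a mock community.
2. Sequence V4, aiming for 20,000 to 50,000 reads each. Your yields are sufficient, and many providers will run DADA2 for you.
3. Run qPCRs for chlamydia, gonorrhoea and total 16S, plus a human gene to gauge sampling quality. With infection this common, chlamydial reads in a clinic-negative man could be a missed infection, so test his second swab by qPCR and reclassify if confirmed.
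4. Compare composition by PERMANOVA, adjusting for recent antibiotics (including doxy-PEP) and receptive anal sex. Request those records now, and confirm the clinic's results were rectal.

Full-length 16S wins only if species identification matters more than load. Shotgun suits questions about gene function, but sixty samples sacrifices power, and human DNA can swamp rectal swabs.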